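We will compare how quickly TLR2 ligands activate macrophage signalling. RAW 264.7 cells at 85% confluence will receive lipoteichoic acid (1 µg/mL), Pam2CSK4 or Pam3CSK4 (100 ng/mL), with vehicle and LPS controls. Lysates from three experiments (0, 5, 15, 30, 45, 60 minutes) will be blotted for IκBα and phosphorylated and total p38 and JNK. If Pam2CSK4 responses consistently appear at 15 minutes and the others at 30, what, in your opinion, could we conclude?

The obvious reading is that Pam2CSK4 activates these pathways sooner than Pam3CSK4 or lipoteichoic acid. Consistent IκBα loss and p38 and JNK phosphorylation across three experiments, judged against vehicle and total kinase, would support that well.

Could the order be a quirk of an immortalised line? That would require a change selectively favouring one ligand, such as a marked imbalance between TLR6 and TLR1. RAW 264.7 cells respond well through both TLR2/6 and TLR2/1, and nothing here suggests such a defect. Any alteration in the shared downstream machinery would affect all three ligands. Primary macrophages might differ in exact timing, but that would not undo a comparison made within this line.

The straightforward reading holds. At the concentrations tested, Pam2CSK4 produces detectable NF-κB pathway and MAP kinase activation earlier in RAW 264.7 cells, with onset between 5 and 15 minutes, compared with between 15 and 30 minutes for the other two TLR2 ligands.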